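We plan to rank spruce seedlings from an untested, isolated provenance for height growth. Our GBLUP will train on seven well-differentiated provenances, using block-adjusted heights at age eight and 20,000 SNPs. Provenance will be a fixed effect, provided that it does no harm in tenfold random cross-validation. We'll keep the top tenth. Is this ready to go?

Best answer: Your test always predicts trees whose group is in training, whereas your application never does. Models can tie on the first task and diverge on the second. Fitting group means as fixed probably throws out genetic information that matters most when the target supplies none itself.

The provenance term could therefore pass your test yet push slower growers into your top tenth. This can happen in structured grass populations, where population factors tend to shave accuracy and fixed principal components occasionally slash it. Results elsewhere conflict, and for spruce it is only a suspicion.

Settle it before culling. Start from an intercept-only model, keeping provenance differences in the heights and including the seedlings in the relationship matrix. Replace the random folds with seven folds, each a whole provenance, and correlate predicted with measured height inside each. Inspect the largest drop along with the mean, and admit the provenance effect only if it gives steady gains.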